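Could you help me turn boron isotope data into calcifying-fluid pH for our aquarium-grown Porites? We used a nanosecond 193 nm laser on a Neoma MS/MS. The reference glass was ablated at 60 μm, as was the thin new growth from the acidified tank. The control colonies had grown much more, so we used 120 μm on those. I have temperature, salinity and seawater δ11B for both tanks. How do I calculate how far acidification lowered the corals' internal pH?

First remeasure the controls at 60 μm, so that their beam matches the one on the glass. With your equipment, a wider sample beam tends to push δ11B upward, contrary to the decrease expected from plasma loading. Higher δ11B means higher calculated pH, and only your controls are affected, so you could exaggerate the acidification response or create one.

1. Clean the skimmer cone, then run the controls, some acidified colonies and the glass with one diameter, fluence, repetition rate and mode. Do not narrow the beam to compensate for fast-ablating skeleton.
2. Confirm that secondary carbonates of similar texture and B/Ca give their accepted values within combined uncertainty.
3. Calculate pH = pKB − log10[(δsw − δc)/(αδc − δsw + 1000(α − 1))]. Here δsw and δc are seawater and coral δ11B, α is 1.0272, and pKB follows from each tank's temperature and salinity.
4. Compare the treatments using colony means.

Avoid subtracting a fixed offset from the old controls. The rise is documented only narrowly, and its slope depends on material and ablation mode. You can check it by varying the beam on a uniform carbonate while the glass stays at 60 μm.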